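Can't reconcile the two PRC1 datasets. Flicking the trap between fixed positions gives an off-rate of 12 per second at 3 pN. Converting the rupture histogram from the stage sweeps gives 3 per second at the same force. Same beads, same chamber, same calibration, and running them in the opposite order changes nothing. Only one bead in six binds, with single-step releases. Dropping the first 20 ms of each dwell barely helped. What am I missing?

My best bet is loading history. A flick can load at thousands of pN/s, which may change how the bond breaks even after the force settles. That's uncertain for PRC1, so lengthen the rise time to the same 3 pN and see whether the rate falls.

PRC1 may also have several bound states. Sweeps shed weak attachments before reaching 3 pN, while flicks load them all. A 20 ms cut rules out neither cause. Replot the flick survival on a log axis. A tail approaching 3 per second beyond a few hundred milliseconds supports a mixture, so fit two rates.

Slipping or rapid rebinding can also merge several attachments into one sweep rupture. Look for small force drops and rescore both datasets identically, keeping only attachments that begin at zero force. Faster sweeps should narrow a gap from mixtures or rebinding.

Also match pulling directions and use measured forces and loading rates, though correcting the loading rate for compliance would widen the gap. If it persists, report both rates as protocol dependent.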